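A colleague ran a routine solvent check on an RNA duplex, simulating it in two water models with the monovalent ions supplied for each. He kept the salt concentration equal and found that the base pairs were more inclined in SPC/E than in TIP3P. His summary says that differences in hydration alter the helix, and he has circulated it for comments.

Crediting hydration overlooks the likely main cause, which is that the ion parameters changed too. Potassium tuned for SPC/E can bind more to phosphates and the major groove at equal concentration. He should rerun each water with the other's ions, preserving box size and ion numbers, and count cations within about 3.5 Å of RNA. If binding and inclination follow the ion set, the summary needs revising. The inclination change from swapping ions, averaged over both waters, estimates their contribution. Evidence across duplexes is sparse, making his own controls essential.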